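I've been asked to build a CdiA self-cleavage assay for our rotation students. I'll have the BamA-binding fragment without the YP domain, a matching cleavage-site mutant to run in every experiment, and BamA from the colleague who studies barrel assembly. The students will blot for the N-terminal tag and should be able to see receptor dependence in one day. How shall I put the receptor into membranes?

A stray protease imitating self-cleavage is the first worry, but the cleavage-site mutant would expose that.

I'm less comfortable about inheriting a protein along with know-how developed for another purpose. Knowing where a protein performs its own chemistry doesn't tell me where something else can exploit it. The second process may place demands on the surroundings that the first never did.

My colleague's substrates get BamA's help in entering the membrane. CdiA, as far as anyone can tell, only docks there and then makes its own way in. If I picked E. coli polar extract because folding works in it, the students would get no detectable cleavage, and would conclude that the receptor does nothing.

Reasoning alone won't identify the right lipid, so I'll rely on what is known for this fragment. It needs a saturated phosphatidylcholine of 10 to 14 carbons, with DMPC best. Longer chains, unsaturated chains and short-chain PE or PG all fail. A thickness like the outer membrane's may be part of the reason, but that isn't established.

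I'll combine 40 µl of sonicated DMPC at 20 mg/ml with 200 µl of 10 µM BamA, dilute out the detergent with 8 ml of cold buffer, pellet, resuspend and sonicate. The students will incubate 2.5 µM BamA with 1 µM CdiA for four hours at 25 °C. They should find over 70% cleaved, easily distinguished from the tenth or so in empty DMPC liposomes.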